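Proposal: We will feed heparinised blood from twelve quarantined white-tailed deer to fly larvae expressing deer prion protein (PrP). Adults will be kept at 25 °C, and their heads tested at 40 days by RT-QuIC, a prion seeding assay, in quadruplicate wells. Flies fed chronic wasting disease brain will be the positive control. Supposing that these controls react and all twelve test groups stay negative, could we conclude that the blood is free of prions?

Review: The control comes from one tissue and the unknowns from another. Such a control shows that the procedure works on its own material, but a sample holding less of the target, or a different form of it, can fail while the control passes.

Here the brain-fed flies would lend credibility to twelve negatives that they cannot vouch for. Infected blood leaves no detectable seeding in these flies, perhaps because its prions are too scarce or propagate differently. An infected deer would look just like a healthy one, and might be released.

So no such conclusion follows. Infected brain causes both seeding and illness in PrP flies, whereas infected blood shows itself through faster loss of climbing and earlier death. Please make those the endpoints. Replace the brain control with blood from a confirmed case, add buffer and uninfected blood, and match anticoagulant and storage. Give every sample to non-PrP flies with the same driver too. Test climbing repeatedly in three vials of 15 age-matched, mated females, and record deaths three times weekly. A significantly steeper decline than with uninfected blood, confined to PrP flies, is a presumptive positive whatever RT-QuIC says. Since field sensitivity is unknown, report no effect in either genotype only as "not detected".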